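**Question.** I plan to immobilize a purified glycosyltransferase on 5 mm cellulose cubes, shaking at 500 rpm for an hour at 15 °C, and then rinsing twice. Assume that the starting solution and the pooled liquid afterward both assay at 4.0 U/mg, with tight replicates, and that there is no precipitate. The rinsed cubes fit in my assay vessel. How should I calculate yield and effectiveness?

**Best answer.** The easy route treats everything lost from the liquid as gained by the solid, which overcounts if there is another way to lose it. Hydroponic growers meet this when manganese leaves the nutrient solution without entering the plants. In immobilization, shaking with a carrier can inactivate unbound enzyme despite a stable carrier-free control, making yield look too high and effectiveness too low.

That error requires inactive protein to accumulate in solution, lowering its units per milligram. Yours are unchanged after contact with the cubes, so activity and protein fall by the same fraction and the easy route is valid.

Subtract the total activity in the pooled liquid from the starting total. Divide this difference by the starting total for yield, and divide the cubes' activity, assayed under the same conditions, by the difference for effectiveness.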